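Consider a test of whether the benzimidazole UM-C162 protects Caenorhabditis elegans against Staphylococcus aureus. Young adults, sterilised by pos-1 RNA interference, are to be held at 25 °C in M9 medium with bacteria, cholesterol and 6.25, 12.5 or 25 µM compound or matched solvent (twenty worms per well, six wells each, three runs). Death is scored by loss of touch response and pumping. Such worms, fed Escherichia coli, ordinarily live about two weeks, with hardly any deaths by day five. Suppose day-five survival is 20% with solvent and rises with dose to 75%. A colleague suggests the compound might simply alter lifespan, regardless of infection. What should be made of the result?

The colleague's suggestion is reasonable in principle, since compounds can alter worm lifespan and survival is the only readout. What matters is how much of the day-five mortality such an effect could reach. Uninfected worms of this kind live about two weeks and hardly any die by day five, whereas 80% of the infected solvent group are dead. Even abolishing ordinary ageing deaths would recover only a few percentage points, against an observed gain of 55. A compound that shortened lifespan would work against the rescue and make protection look smaller. Sterilisation also removes internal hatching, a cause of early death that a drug could otherwise influence by changing reproduction.

A related possibility is that the compound activates stress or immune pathways that both extend life and help worms withstand S. aureus. That would be a mechanism of protection, however, and would not make the protection false. Likewise, the compound shares the well with the bacteria, so it could inhibit their growth, reduce their virulence or reduce how many the worms ingest. Survival alone cannot separate these routes, which limits the mechanistic claim while leaving the survival benefit intact.

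The result should therefore be read as dose-dependent protection against S. aureus killing in this assay, with day-five survival rising from 20% to 75%. An infection-independent change in lifespan is not a credible explanation, and a full lifespan experiment is not needed to support that conclusion. Bacterial growth measurements at the same doses and intestinal colony counts would be the useful next steps for establishing how the compound protects.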